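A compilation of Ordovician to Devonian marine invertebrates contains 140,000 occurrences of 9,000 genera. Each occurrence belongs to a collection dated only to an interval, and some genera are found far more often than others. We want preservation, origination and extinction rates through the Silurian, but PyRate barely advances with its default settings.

Suppose a genus originates at age s, dies out at age e and leaves fossils as a Poisson process with rate q. Its expected number of finds is q(s − e). Neither endpoint is observed, so 9,000 genera bring up to 18,000 unknown times. Metropolis-Hastings explores these slowly by proposing changes, whereas Gibbs sampling draws them from conditional distributions.

Times and rates depend on each other, since lower preservation permits longer unseen ranges. Letting q vary among genera through a Gamma distribution (-mG) seems natural, but adds further freedom. With Gibbs sampling, replicates can then settle at very different rates, probably through poor mixing. Each looks converged because its diagnostics describe only the region visited. The error's frequency, size and direction are unknown, which rules out correcting it afterwards. The procedure follows from this.

1. Truncated records create edge effects, so retain the Ordovician and Devonian occurrences. Fossils collected together share an age, so draw one age per collection for each of ten replicates.
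2. Preservation may change over time, so choose its model with -PPmodeltest, placing any shifts at stage boundaries. Set -pP 1.5 0 to estimate the prior's rate. This prior is distinct from -mG.
3. Run Gibbs sampling without -mG for 10 million iterations, discard 10%, and extend until all effective sample sizes exceed 200.
4. Pooling would make stuck chains resemble dating uncertainty, so first overlay preservation rates bin by bin. Investigate large gaps with independent chains on identical ages.
5. Both samplers should now give nearly identical rates and times, so confirm a one-to-one relationship on a manageable subset.
6. Gibbs sampling coarsens diversification rates, so pass each replicate's mean times, extracted with -ginput, to LiteRate. Begin with 200 million iterations, verify convergence and pool after burn-in.

State that differences among genera go unmodelled, because sampler agreement cannot show them to be harmless. If they matter, fit -mG to smaller subsets with Metropolis-Hastings.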